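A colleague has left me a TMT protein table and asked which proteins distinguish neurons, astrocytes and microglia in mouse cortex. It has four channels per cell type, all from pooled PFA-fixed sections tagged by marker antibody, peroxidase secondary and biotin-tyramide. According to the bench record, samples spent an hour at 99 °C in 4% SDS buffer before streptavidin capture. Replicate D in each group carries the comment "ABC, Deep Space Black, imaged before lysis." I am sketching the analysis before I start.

Channels like D come about because someone has to see whether biotin landed in the right cells. They add avidin-biotin-peroxidase complex, develop a dark deposit, take pictures and then lyse that tissue with the rest.

I could delete those columns in case avidin blocked capture, but I would pay with 95% confidence intervals roughly 30% wider. The lysis record argues for keeping them. After hot SDS, this stain leaves overall protein profiles much the same, presumably because denatured avidin lets go of the biotin.

So I start with all twelve channels and check them. First I compare summed intensities before normalization can hide poor recovery. Next I run PCA and draw a clustered heatmap, looking for each D beside its own cell type. Then I compare per-protein log2(D/A) with log2(B/A), repeating for the other unstained pairings. If D consistently strays beyond the unstained scatter, I add a staining term or remove it. Otherwise it counts like any replicate.

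Agreement will not rule out subtle effects on single proteins. I must also ask whether the pools share animals, which would make them technical replicates.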